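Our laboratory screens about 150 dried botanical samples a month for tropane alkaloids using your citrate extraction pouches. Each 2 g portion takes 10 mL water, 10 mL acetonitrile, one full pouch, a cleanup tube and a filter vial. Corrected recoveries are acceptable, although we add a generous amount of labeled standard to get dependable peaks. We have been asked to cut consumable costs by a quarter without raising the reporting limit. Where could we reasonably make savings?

I'd start by leaving out the water, because you may be paying for labeled standard that you throw away. Citrate buffers at about pH 5 to 5.5, where tropanes are protonated and can partly stay in the water. Corrected recoveries hide that loss. Shake the dry powder with 10 mL acetonitrile for 30 minutes, then add about 1.6 g salts, a quarter of the usual dose. For both wet and dry preparations, compare uncorrected areas for spikes added before and after preparation in three representative botanicals, alongside a solvent standard. Dry extraction may miss alkaloids inside plant fragments, so also check a naturally contaminated sample against acidified aqueous methanol.

If a botanical needs water and absolute recovery is low, try 4 g magnesium sulfate and 1 g sodium chloride, with enough ammonia to bring the aqueous phase to pH 9 to 10. Work promptly and acidify the final extract, since these esters hydrolyze in base. By either route, doubling recovery should let you roughly halve the labeled standard, provided suppression doesn't increase. If recovery is already good but the post-preparation spike is weak, suppression is the problem, so test dilution or better separation before reducing the standard.

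Next, halve the preparation to 1 g sample, 5 mL acetonitrile and half the salts, with 5 mL water only if needed. The extract concentration stays the same, so the reporting limit should hold while solvent, salts and labeled standard all fall by half. Use smaller pouches or weigh bulk salts, as pouch contents can segregate. The catch is that contamination often comes from a few seed fragments, so mill finely and check replicate precision on a naturally contaminated sample. If precision suffers, keep 2 g.

Then test whether you need both the cleanup tube and the filter vial. Hard centrifugation and a plain vial can often replace filtration. Drop cleanup only where sensitivity holds, since extra source cleaning can erase the saving.

Price each item per sample first, as halving the scale and dropping filter vials may reach 25% alone. Before switching, verify the final procedure with at least five replicates at the reporting limit in your hardest matrices, checking recovery, precision and ion ratios.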